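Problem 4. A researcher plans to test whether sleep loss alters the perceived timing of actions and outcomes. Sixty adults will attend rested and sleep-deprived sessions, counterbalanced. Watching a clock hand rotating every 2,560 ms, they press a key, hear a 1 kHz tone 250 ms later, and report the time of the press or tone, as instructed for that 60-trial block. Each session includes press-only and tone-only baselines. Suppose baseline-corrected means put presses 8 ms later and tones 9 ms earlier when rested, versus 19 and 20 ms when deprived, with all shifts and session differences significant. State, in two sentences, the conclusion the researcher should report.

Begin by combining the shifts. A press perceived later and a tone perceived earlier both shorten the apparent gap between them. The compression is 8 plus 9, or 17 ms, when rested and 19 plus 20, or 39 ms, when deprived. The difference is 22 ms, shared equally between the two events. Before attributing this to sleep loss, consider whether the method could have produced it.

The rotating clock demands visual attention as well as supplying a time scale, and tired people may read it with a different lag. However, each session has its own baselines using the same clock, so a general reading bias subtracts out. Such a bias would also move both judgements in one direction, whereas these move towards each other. An artifact would therefore have to pull inward, be absent from the baselines and grow with tiredness. Does anything fit all three? Occasionally reporting the wrong event does. It moves a press report about 250 ms later or a tone report about 250 ms earlier, it is impossible when only one event occurs, and a sleepy participant could well do it more often, even with a fixed instruction for the block.

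Very few such slips are needed. A rate of 3% shifts each mean by 7.5 ms, and 8% shifts it by 20 ms, close to the values given. Significance offers no protection, because the bias is systematic. Nor does this arithmetic show that binding is absent. Deciding requires the distribution of each person's reports, with those near the other event left in.

The researcher should write these two sentences. Mean reports of presses and tones moved toward each other in both sessions, each by 11 ms more after sleep deprivation. An increase in wrong-event reports from roughly 3% to 8% could explain this, so altered perception remains unestablished until a trial-level false-report mixture has been compared with null and causal-inference models of binding.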